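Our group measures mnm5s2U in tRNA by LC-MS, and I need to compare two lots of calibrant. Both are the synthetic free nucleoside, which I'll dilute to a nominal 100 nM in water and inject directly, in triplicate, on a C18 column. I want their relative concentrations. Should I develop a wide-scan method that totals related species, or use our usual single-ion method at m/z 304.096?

Best answer: Counting one form of an unusual molecule is risky whenever a reactive preparation comes first, since some of it may be converted and go unseen. With this analyte, digesting tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase can yield an unidentified product 154 Da heavier, near m/z 458.1. That can cause undercounting even when little resistant dinucleotide remains.

But that product apparently forms as the enzymes cut the residue out of RNA. Your vials hold free nucleoside in water, with no RNA and no enzymes, so there is no cleavage to divert anything.

Use the single-ion method. Alternate injections of the two lots, stay within the linear range, and take the ratio of their mean peak areas.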